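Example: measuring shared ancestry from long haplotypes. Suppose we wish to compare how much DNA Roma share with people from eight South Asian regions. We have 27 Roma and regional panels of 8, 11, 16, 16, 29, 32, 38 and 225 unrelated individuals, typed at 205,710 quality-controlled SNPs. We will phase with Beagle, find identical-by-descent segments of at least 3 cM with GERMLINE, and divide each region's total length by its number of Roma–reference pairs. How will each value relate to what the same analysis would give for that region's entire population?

Let's imagine that we finish with the wrong region on top, although the genotypes passed every check, and work backwards.

Our first suspect is the panel of 225, which will yield far more segments than the panel of 8. But we divide by 6,075 pairs in one case and 216 in the other. Each randomly sampled person has the same expected sharing with our Roma however many others we sample, so the average does not grow with panel size. A total or a maximum would. What changes is precision. Long segments are rare and unevenly distributed, so a small panel will often fall a little low and occasionally land very high. Its standard error is roughly up to five times that of the largest panel, given similar variation between people.

One step further back is phasing, which genotype checks cannot see. Switch errors break up segments, and a better-represented population may be phased more accurately. If we phase everyone together, however, the small panels borrow haplotypes from the other South Asians, and the Roma haplotypes are the same in every comparison. Allowing GERMLINE to extend matches through switch errors reduces the effect further. We might miss some segments near 3 cM and disturb a near tie, but we are unlikely to manufacture a large regional difference.

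Finally, a panel drawn from one endogamous community might not represent its region. That could matter in South Asia, but nothing here indicates such sampling, and the recruitment records would tell us.

So, with representative panels, we expect each value to be an approximately unbiased estimate of that region's population-wide mean sharing per pair with these Roma. Unequal sizes chiefly give unequal uncertainty. We should keep all the samples, include pairs with no sharing in the denominator, and obtain intervals by resampling individuals, since pairs are not independent.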